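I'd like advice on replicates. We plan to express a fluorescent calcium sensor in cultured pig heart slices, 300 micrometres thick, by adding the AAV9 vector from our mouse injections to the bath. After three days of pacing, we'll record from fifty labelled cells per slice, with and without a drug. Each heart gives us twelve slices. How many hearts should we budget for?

Your arithmetic depends on a labelling yield, and that yield is being assumed from a vehicle's success in living animals. Rankings of vehicles can change sharply when the species, route or culture conditions change. If few cells take up the cargo, extra replicates just repeat the shortage.

AAV9 is excellent in the mouse heart but often disappoints in a dish. I suspect that you would struggle to find fifty cells, blame the thickness or the short culture period, and spend hearts compensating. Human kidney cultures show how large the gap can be: AAV6 in the medium labels nearly all monolayer cells and most of an organoid's visible extent, while AAV9 labels very little. The reason is unsettled. AAV6 has also come out ahead in cultured heart slices, although that doesn't guarantee it in yours.

Give the first heart to a capsid pilot, with AAV6 as the leading candidate. Assign three slices each to AAV6, AAV2, AAV9 and no vector, using one reporter cassette. Estimate cell number from a spare piece, and borrow the kidney starting dose of 100,000 vector genomes per cell. At 72 hours, count labelled muscle cells in confocal stacks and check viability. Settle the capsid before cutting thinner or waiting longer. Then confirm coverage with the sensor itself, and calculate the number of hearts from the yield and variability that you get with that vector.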